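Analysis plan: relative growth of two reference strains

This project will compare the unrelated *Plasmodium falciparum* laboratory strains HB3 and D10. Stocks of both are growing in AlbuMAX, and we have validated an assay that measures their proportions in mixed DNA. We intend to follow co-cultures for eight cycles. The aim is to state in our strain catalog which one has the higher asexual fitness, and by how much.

Estimate relative fitness in both 10% human serum and 0.5% AlbuMAX II, using concurrent competitions. The supplement can change the size of an advantage and even reverse the winner, so one medium cannot support a general ranking. Each strain will spend two cycles alone in its assigned medium before equal mixing, with erythrocytes and handling matched. We will regress ln(HB3/D10) on cycle in each replicate well, report slopes by medium, and test the cycle-by-medium interaction. How often rankings reverse is unknown, so any disagreement will be rechecked with another serum pool.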